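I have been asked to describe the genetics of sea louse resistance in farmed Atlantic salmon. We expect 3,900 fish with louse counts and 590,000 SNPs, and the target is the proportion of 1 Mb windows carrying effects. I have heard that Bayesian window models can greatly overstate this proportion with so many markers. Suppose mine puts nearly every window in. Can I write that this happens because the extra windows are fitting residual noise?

I can call noise fitting the likeliest explanation for such inflation, but a bare "because" would claim too much.

The behaviour itself I can state firmly. In simulated cattle with common causal variants in about a tenth of windows, a model with one effect variance includes almost all windows at around 150 SNPs per record. At about a dozen per record it recovers the proportion, P. Our salmon will sit near the higher ratio, so I should expect inflation and test for it before explaining anything.

First I will simulate several traits with known P on our 3,900 genotypes, using plausible heritabilities and including some traits with rare causal variants.

Next I will select about 50,000 evenly spaced SNPs, keeping the same windows. A SNP in an included window of m markers gets inclusion probability k/m, at most one, with k = 10 for this subset and k = 2 for the whole panel.

For the effect variance, I will take a prior mean of Va/(H × P₀ × W × k). Here Va is additive genetic variance, H is mean heterozygosity, P₀ is the starting or fixed proportion and W counts the windows. Half that mean gives the scale of a scaled inverse chi-square prior with four degrees of freedom.

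Then I will fit both panels with a common variance, starting at 0.04 and 0.4. Passing means finding the simulated P, since two chains can share an inflated answer. Individual window variances are no escape: they let the model silence a window without excluding it, so P lingers near its start.

A passing full panel means I estimate directly. If just the subset passes, I will try fixing its estimate in the dense run, judging that against a true-P run on the simulated traits. Two failures mean reporting several assumed values.

If the simulations confirm inflation, I will write: "The full panel overestimated known proportions, most likely through surplus windows absorbing residual noise."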